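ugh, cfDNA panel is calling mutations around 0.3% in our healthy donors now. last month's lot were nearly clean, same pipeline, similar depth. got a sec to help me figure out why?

My first suspect is fewer unique molecules in this batch, followed by DNA damage. Similar raw depth can hide a big drop in input: 3 ng is only about 900 genome copies, so after library losses one damaged or miscopied molecule can read as 0.3%.

Compare both batches for deduplicated depth, substitution types and whether the same calls recur across donors. That should separate these:

1. Low input or poor conversion shows up as more duplicates and calls resting on one or two molecules. Requantify, aim for 20 to 30 ng, and require at least three independent molecules per call, using UMI consensus if you have it.
2. Damage gives scattered G>T calls from oxidation or C>T from deamination, usually with read orientation bias. Look for longer hybridization, extra heating or a new reagent lot. Filter on orientation or require duplex support, and remake with fresh reagents.
3. Contamination gives calls at common germline SNPs, or mutations matching a patient or positive control processed alongside. Match them to the source, then re-extract and use unique dual indexes, which also deal with index hopping.
4. A poor sequencing run gives errors concentrated in particular cycles or sequence contexts. Check the PhiX error rate and resequence the same libraries if it jumped.

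If these are different, older donors and the calls are a few each in genes like DNMT3A, TET2 or TP53, move clonal hematopoiesis to the top. Those mutations are real, and sequencing matched buffy coat at similar depth lets you filter them out.

If the data don't settle it, prepare duplicate libraries from three donors per batch, together and at equal input, with a blank. Old donors turning noisy implicates the current prep or run, only new donors being noisy implicates the samples or extraction, and everything coming back clean suggests a one-off batch failure.

Meanwhile, hold any patient calls below about 1% from this batch, or confirm them by ddPCR.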